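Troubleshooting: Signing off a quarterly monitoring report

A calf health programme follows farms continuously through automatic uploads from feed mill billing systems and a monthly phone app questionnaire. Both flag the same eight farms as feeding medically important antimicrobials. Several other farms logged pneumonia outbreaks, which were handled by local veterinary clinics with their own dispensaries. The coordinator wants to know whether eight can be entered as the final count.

The clinics have dispensaries, so they may sell premix that no mill ever bills. Farmers can also leave short outbreak treatments out of the app, so the two sources can match while missing perhaps half the users. That fraction is uncertain and needs checking locally. Obtain every clinic's prescriptions and sales for all enrolled farms, and link each prescription to a mill delivery, a clinic sale or no purchase. Count every farm with a purchase or reported use. Until then, enter "at least eight," unless mills are confirmed as the only suppliers.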